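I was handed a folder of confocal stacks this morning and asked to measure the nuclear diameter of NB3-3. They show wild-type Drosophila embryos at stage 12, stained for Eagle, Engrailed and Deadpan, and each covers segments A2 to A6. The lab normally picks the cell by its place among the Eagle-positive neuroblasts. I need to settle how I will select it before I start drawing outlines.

Can I trust position here? It misleads in the thorax, where a fifth Eagle-positive neuroblast, the Msh-positive cell provisionally called NB3-4, takes the expected place of NB3-3. That cell can also appear abdominally in Hox mutants. These stacks cover wild-type A2 to A6, so the classical arrangement applies and I need no extra stain.

I will follow the lab's routine, setting aside the Engrailed-positive NB6-4 and NB7-3 and taking the row three, column three neuroblast as NB3-3, with NB2-4 anterolateral to it. Then I will measure its diameter.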